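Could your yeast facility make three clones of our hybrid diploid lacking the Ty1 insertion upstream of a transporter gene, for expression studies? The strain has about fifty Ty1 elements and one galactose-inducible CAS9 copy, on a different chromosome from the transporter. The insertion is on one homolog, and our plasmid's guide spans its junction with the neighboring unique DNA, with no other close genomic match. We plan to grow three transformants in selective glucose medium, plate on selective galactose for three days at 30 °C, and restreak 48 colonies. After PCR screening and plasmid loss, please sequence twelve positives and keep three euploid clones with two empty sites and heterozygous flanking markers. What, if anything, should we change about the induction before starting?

Start with what happens after the cut. The guide recognizes only the junction, so Cas9 should break the homolog carrying Ty1 and leave the other intact. Copying the empty site from that homolog removes both the insertion and the target, so a correctly repaired cell cannot be cut there again.

Would a few hours of galactose be better than three days? Cells coming from glucose need time to escape repression, and a short pulse could end before many have made much Cas9. Repair from a sister chromatid also restores the target, so some lineages will need repeated cutting. Three days accommodates both delays, which leaves little for a raffinose preculture to add.

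Much longer induction should bring diminishing returns as targets disappear. It could become harmful if Cas9 kept cutting elsewhere, but the guide has no other close match, and the fifty other elements lack this junction. One CAS9 copy is unlikely to be a serious burden, and its position on another chromosome means local repair should not remove it. Nor is there an evident reason to move from 30 °C, provided your hybrid normally grows well there.

The repeats do matter during repair, because one broken end carries Ty1 sequence and could invade another element. Divergence between the homologs might also hinder conversion, and some cells may lose the chromosome or become homozygous along an arm. Those risks come with even a single break, however, so shorter induction would not obviously improve the proportion of good clones. Your sequencing and flanking markers address them, and you need only three successes among twelve.

Finally, editing after the first division on the plate could produce mixed colonies. Your restreaking should separate those lineages.

I would leave the induction as planned. In the PCR screen, require loss of the insertion junctions, since the parent already gives an empty-site band. In the sequence data, confirm normal two-copy depth across the site, so that a deletion cannot pass as two empty alleles. I am fairly confident this will supply three clones, though the exact yield depends on how readily these homologs recombine.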